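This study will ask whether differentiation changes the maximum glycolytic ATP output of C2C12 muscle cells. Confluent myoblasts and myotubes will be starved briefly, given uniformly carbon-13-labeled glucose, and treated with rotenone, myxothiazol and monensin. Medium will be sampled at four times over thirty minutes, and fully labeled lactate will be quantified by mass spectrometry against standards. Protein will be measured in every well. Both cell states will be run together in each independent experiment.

We will calculate capacity as the slope of labeled lactate release, at one ATP per lactate, divided by protein, and compare cell states within each experiment.

When capacity is inferred from acidification after these drugs, an unexplained signal can persist without sugar, and matched sugar-free wells are needed to gauge the possible overstatement. Our measurement, however, counts lactate made from the supplied glucose. Neither stray protons nor errors in estimating acidification can enter that count. We will therefore use the rates directly, with no sugar-free background adjustment.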